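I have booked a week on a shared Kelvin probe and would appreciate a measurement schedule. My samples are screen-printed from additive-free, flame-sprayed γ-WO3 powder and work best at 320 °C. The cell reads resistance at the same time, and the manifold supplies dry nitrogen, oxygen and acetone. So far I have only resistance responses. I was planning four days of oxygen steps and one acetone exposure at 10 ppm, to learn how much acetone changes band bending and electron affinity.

Move much of that time to a full acetone series. On your powder, even thoroughly dried oxygen mixtures may yield a resistance–work function plot that reverses direction, conceivably because molecular oxygen alters surface dipoles. That explanation is unsettled, but you could finish with no calibration and one uninterpretable acetone point.

Use Monday for an SnO2 control. On Tuesday, step oxygen from 0 to 20% and back, viewing each signal against concentration. Fit a reference only when both climb reversibly and ln R tracks φ linearly.

Spend Wednesday and Thursday on 0.1–50 ppm acetone in constant dry air, where a log-linear response can survive. Divide the work function shift per resistance decade by 118 meV to get m. Should Tuesday fail, this is your better indicator of transduction. Values around one fit depletion-controlled conduction, though they cannot exclude proportional dipole changes.

On Friday, measure noise and recovery. Evaluate Δχ = Δφ − m_ref·kT·ln(R/R_air), with kT = 51 meV, over several plausible reference slopes unless one is independently validated and the bulk is unchanged.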